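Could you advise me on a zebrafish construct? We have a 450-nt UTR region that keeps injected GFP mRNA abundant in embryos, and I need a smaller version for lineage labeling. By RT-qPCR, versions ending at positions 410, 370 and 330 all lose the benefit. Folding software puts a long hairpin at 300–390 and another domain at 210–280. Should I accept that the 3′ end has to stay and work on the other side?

Keep cutting from the 3′ side first. Your failures could reflect interference from leftover sequence, which may pair with the functional region and disable it. Two cuts split the hairpin. The cut at 410 misses it, but still changes its surroundings, so that result is ambiguous too.

1. Make versions ending at 295, 288 and 281, all of which lack the entire hairpin. Add versions ending at 205 and 198 to remove the next domain.

2. Inject them alongside full-length and no-element controls. Score each as (construct − no element)/(full length − no element), with a pass mark based on control variability.

3. Place the boundary at the shortest version that passes repeatedly, ideally with passing neighbors. Longer failures do not overrule it. Stop only when deeper cuts, including loss of the next whole domain, remain inactive.

4. Map the 5′ side likewise, then test both trims together in your labeling construct.

Evidence for this kind of recovery is limited, and misfolding is an unproven explanation. If nothing recovers, keep the 3′ end.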